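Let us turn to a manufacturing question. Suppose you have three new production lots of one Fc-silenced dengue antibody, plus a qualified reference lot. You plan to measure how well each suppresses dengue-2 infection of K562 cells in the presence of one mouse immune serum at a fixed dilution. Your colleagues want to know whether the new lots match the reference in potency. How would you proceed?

Notice that all four vials contain the same antibody. We are asking whether production is consistent, and for that we want identical conditions.

If you were choosing among different therapeutic candidates, I would ask for human sera too. In interferon-receptor-deficient mice with dengue-2, a silenced antibody can lose against one mouse serum and win against a human one, so a lone serum can cost you a good candidate. But here the candidate is already chosen. A lot that falls short of its own reference needs investigating whatever it does with another serum.

So use one serum batch, one virus stock and one cell preparation. Run replicate twofold dilutions of each lot, with the reference, serum-only wells and a nonbinding control on every plate. Fit the curves and check that they are parallel. Divide the reference's half-maximal inhibitory concentration by the lot's to obtain relative potency, and repeat on separate days. Stay with your single serum, and accept each lot whose confidence interval lies within the equivalence limits you set beforehand.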